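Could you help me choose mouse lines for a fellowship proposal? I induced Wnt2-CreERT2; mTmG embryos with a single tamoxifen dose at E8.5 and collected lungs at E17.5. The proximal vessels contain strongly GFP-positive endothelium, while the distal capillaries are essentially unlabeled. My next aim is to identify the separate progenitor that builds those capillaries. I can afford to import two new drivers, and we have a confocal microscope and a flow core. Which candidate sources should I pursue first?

Hold off on the drivers and obtain R26R-EYFP. Wnt2-positive progenitors at E8.5 do produce lung capillary endothelium, and mTmG can miss it. With this driver and pulse, expect the dimmer EYFP to label roughly ten times as many cells or more. Your strong proximal signal shows how brightly switched cells glow, but gives no assurance that enough progenitors switched to reveal every fate.

Here is the plan I would propose.

1. **Repeat the trace with EYFP.** This matters most. Breed Wnt2-CreERT2 heterozygotes to EYFP/mTmG mice and keep your regimen, so each pregnancy provides a matched comparison.
2. **Measure efficiency.** Have the core count reporter-positive cells as a fraction of live lung cells. Work out EYFP over mTmG litter by litter for several litters, and expect a wide spread.
3. **Confirm within embryos if you can.** A further cross can put both reporters with the driver. The core will need spectral detection or dedicated filters to distinguish YFP from GFP.
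4. **Look for the capillaries.** Stain thick sections with anti-GFP, endomucin and VWF. Use lungs with only one reporter, since anti-GFP sees both. Search by confocal for sparse labeled clusters that are endomucin-positive and VWF-negative. Divide labeled capillary cells by total labeled cells for each reporter.
5. **Validate the result.** Add an independent endothelial marker such as ERG, check driver expression at E8.5, and include pregnancies without tamoxifen.

The size of the reporter gap is only loosely known and its cause is unresolved, so rely on your own measurements and do not multiply old counts by a ratio.

Rewrite the aim around how much of the capillary bed this lineage supplies. The fraction of capillary cells labeled with EYFP will be a lower bound. Additional sources remain possible, but unlabeled cells alone would not justify buying two lines to search for them.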